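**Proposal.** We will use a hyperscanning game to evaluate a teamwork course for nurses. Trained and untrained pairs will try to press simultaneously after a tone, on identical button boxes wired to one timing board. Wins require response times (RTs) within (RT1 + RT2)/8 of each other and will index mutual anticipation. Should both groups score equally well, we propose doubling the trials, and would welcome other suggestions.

**Review.** Most readers will worry about clock differences between stations, but the single timing board disposes of that.

My concern is that the outcome can be reached through a habit unrelated to the skill being taught. Wherever that is possible, a group with the habit scores beyond its real standing. Healthy African green monkeys, for instance, look diseased on a gut leakage measure devised for macaques, possibly because they retain bacterial material despite having an intact lining.

Your untrained pairs could have a similarly raised baseline. If both nurses jump at the tone, their presses will tend to land close together. Their teamwork would be overestimated, and a useful course might be dropped. Extra trials would preserve that bias.

This rule can be met by two people reacting at top speed with no coordination. As labs have had mixed results, check by rescoring nurses who never played together and inspecting RTs and raw gaps. The next attempt should narrow the margin smoothly for fast responses. Convert RTs below 1.6 s to (exp(RT) − 1)/2.5, in seconds, for the margin only. Inform both groups that quick presses make success harder, leaving the formula and breakpoint unstated, and test in a pilot whether racing now wins less than coordinating.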